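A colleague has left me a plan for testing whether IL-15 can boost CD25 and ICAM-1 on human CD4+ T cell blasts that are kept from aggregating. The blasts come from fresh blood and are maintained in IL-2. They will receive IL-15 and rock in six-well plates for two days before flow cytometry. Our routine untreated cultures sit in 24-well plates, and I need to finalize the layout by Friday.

The usual choice would be to use those routine cultures as the control. Its flaw is that rocking will probably pull both markers down, even with IL-2 present. A real IL-15 response could merely bring them back to the stationary level, and I would call it no effect.

What I need most is an untreated rocked plate. I will activate each donor's cells as one batch and set up four arms, with and without IL-15, both rocked and still. All get the same plate type, volume and density, since wider wells can reduce contact too.

At the split and at 48 hours, I will record intensity over all live single cells alongside percent positive. The untreated arms give my baseline shift, log2(rocked / still), which I expect to be negative. Then I will compare log2(IL-15 / untreated) between rocked and still cultures, donor by donor. I also need to see fewer aggregates with no loss of viability.

Support for this shift is limited, and not every lab sees it, so I will run a pilot before choosing donor numbers.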